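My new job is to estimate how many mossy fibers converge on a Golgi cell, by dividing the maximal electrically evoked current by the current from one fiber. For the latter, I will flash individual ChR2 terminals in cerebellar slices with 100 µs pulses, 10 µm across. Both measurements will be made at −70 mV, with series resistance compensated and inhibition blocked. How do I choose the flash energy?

Most people would worry about inhibitory currents contaminating the large response, but the blockers deal with that.

What bothers me is that the two halves of the ratio are triggered differently. One comes from spikes that travel to their terminals, and the other from exciting a terminal on the spot. A release site driven directly may give a partial response to a weak push, so detecting an event doesn't establish that it was a whole one.

With ChR2, a feeble photocurrent probably depolarizes the terminal so slowly that calcium entry falls and only about one vesicle is released. If I dimmed the flash to half failures, my denominator could be two to three times too small, and I would count two to three times too many fibers.

So I must allow for successes near threshold being delayed, scattered in time and no bigger than minis. Not every lab finds this, and my own recruitment curves will have to decide. At each terminal I will work up from subthreshold energy, taking 80–100 trials per level and searching at least 10 ms after the pulse. The denominator will come from the lowest energy at which success size and failure rate both level off, with latency around 1–2 ms. At that energy I will move the spot in 2 µm steps, and accept the site as one fiber if the response vanishes within roughly 10 µm.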